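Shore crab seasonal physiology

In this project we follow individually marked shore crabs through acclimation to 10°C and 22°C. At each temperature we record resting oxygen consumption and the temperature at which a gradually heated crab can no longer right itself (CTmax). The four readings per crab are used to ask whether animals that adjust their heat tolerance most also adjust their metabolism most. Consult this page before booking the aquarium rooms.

1. Book 10°C first for all experimental crabs, followed by about four weeks at 22°C. Warm acclimation and heat trials may raise later cold CTmax and lower cold metabolism for over a month, with little effect in reverse. Splitting crabs evenly between sequences would leave half that bias in the mean and add false differences among individuals.
2. Keep and retest some controls at constant temperature, because a single sequence confounds warming with time and handling.
3. If some crabs must begin warm, give them six to eight weeks at 10°C afterward. Test fresh spares with the same history at intervals to confirm that readings have leveled off. This check matters because the evidence comes from killifish alone and the timing is a reasoned guess.
4. Do respirometry before CTmax, so that recent heat stress cannot alter oxygen consumption.
5. Whenever both sequences are used, estimate their difference at 10°C and again at 22°C, with confidence intervals. A difference confined to 10°C points to lingering warm history. In that event, calculate the average response from the first round only.
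6. Correlate the two adjustments within each sequence, since scheduling can shift both and create an association.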